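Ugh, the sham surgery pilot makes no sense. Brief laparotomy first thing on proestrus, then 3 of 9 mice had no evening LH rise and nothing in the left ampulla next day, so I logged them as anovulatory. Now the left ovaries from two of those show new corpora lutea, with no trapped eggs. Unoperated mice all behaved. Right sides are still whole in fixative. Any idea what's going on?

My best bet is that those two ovulated early and the eggs had left the ampulla by collection. Flat evening LH and an empty ampulla don't establish anovulation, so relog all three as unresolved for now.

Serially section the right ovaries with the whole oviduct and any attached uterine tip, at about 6 to 8 µm with H&E. Keep every section, record egg number and position, and compare blind with unoperated mice. The possibilities, likeliest first, are:

1. They ovulated early. Expect cumulus-free eggs in the isthmus and more organized corpora lutea than in controls. Stress on proestrus may occasionally advance ovulation, though the mechanism is unknown and surgery is an unproven trigger. Or they were staged a day late and ovulated before surgery. Recheck the smears, and next time track two full cycles and smear just before surgery.
2. Surgery blocked the surge, and the corpora lutea belong to the previous cycle. Blockade is the usual stress response and best fits your third mouse. Expect large unruptured follicles, no fresh rupture sites and an empty oviduct. Operate earlier in the cycle if possible, and add an anesthesia-only group.
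3. The surge shifted outside your sampling window, and the left eggs were lost at pickup or dissection. Expect fresh rupture sites and eggs in cumulus in the right ampulla or bursa. Sample hourly around lights-off and avoid handling the bursa.

If the sections are inconclusive, repeat with a few mice, teasing open the entire oviduct whenever an ampulla looks empty. Position only suggests timing, so confirm early ovulation by collecting some on proestrus evening.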